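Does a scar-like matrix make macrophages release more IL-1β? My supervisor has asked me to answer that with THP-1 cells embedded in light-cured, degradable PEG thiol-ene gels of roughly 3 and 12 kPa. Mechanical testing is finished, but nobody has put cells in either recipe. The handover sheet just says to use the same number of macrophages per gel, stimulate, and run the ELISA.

Equal numbers at casting will not help me if the cells die afterward. That is the risk with macrophages scraped off plastic, which can fare badly in a radical cure that leaves monocytes healthy. I will therefore embed monocytes straight from suspension and mature them in the gels with 200 nM PMA for 72 hours. At least two washes and PMA-free medium will follow. If baseline IL-1β is high, I will try a rest period.

How far can I trust this? The evidence covers a gel close to my softer one, and results from other groups are inconsistent. I should test both orders on a small scale at both stiffnesses, counting live and dead cells on days 1, 3, and 7.

Maturation could also differ between recipes. For each, I will pool four gels, digest them in 1 mL of 300 U/mL collagenase at 37°C for up to 30 minutes, and run CD11b and CD68 flow cytometry against no-PMA gels and plastic-grown macrophages. Only then will I interpret IL-1β, divided by viable cell number.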